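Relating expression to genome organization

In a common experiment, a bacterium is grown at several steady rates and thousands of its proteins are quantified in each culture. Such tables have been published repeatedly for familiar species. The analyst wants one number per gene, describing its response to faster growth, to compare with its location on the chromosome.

Choosing the best single table is insufficient. Its slopes often disagree with others even in direction, and a chromosome-wide gradient may vanish or run backward.

Instead, fit log copy fraction against growth rate separately in all wild-type, steady-state datasets covering a twofold range or more. Average each gene's slopes, weighting each by the reciprocal of its squared standard error.

Finally, recalculate the correlation with location from many random subsets of conditions of increasing size. A curve that has not flattened by the full collection suggests that noise is still weakening the result.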